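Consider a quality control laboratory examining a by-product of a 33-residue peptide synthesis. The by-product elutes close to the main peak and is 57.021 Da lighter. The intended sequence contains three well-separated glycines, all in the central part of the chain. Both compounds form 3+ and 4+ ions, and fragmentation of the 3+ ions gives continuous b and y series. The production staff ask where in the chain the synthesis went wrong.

A hasty assignment from the 3+ spectrum could miss the site if the by-product were an epimer. A D-residue shows only through altered intensities, which may appear from 4+ and vanish from 3+ even when the ladder is complete. This by-product, however, lacks the mass of one glycine, so no intensity comparison or charge screening is required. Use the existing spectra in the normal way. Follow the b series until it departs from the expected masses by one missing glycine, confirm that position with the y series, and report the deletion.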